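When does a normal-looking mutant deserve distrust? Consider lamins, which assemble into a mesh beneath the nuclear membrane. Many are also tethered there by a lipid. That tether can keep an assembly-defective mutant in place and apparently immobile, so both imaging and photobleaching give reassuring answers. Removing the tether exposes the defect.

In general, a second attachment can disguise the failure of the first, and two readouts that both depend on it will agree.

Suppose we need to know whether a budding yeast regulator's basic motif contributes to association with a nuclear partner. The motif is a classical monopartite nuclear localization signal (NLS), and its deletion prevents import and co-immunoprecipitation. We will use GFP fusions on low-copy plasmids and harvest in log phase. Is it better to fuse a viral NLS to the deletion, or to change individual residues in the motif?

The fusion introduces a potential second attachment. Much as the lipid holds a faulty lamin at the rim, the new basic signal might hold the deletion on its partner. Localization and association would both look repaired, and we would overlook the motif's contribution. This mimicry is unproven, and for our yeast pair it is only a risk to check. Unlike the lipid, the signal can't just be left off the deletion, since the proteins would never meet.

Choose point mutations, because rescue at any distance cannot show that a motif serves import alone.

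1. Align the motif to the four-residue NLS core. Preserve the first, second and fourth residues, on which importin relies.
2. Change the third to alanine and, separately, to a milder alternative. Add no NLS.
3. Confirm by imaging that each mutant is nuclear.
4. Compare co-immunoprecipitation with wild type and the deletion.
5. Report a role beyond import if a nuclear mutant loses association. If association persists, report only that these substitutions are tolerated.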